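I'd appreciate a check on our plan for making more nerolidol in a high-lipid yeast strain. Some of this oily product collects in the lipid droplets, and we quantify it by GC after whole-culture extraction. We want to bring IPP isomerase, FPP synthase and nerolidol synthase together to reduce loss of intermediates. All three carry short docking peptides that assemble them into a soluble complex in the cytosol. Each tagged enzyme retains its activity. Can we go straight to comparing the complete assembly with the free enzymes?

Yes, that is the right comparison. Bringing several enzymes together needs a different approach when they are anchored on lipid droplets, where they appear to compete for limited surface. Reports of that penalty are mixed, so anyone using droplet anchors should check the combination against the best single fusion. Your complex assembles in the cytosol and occupies no droplet surface, wherever the product ends up. You can test it whole.

1. Build the assembly strain and the free-enzyme control in the same background, with matching promoters, copy numbers and integration sites. This keeps a difference in gene dosage from being mistaken for an effect of proximity.

2. Include a control whose docking peptides cannot bind, if you have one. It will help separate the effect of assembly from any effect of the tags on protein stability.

3. Grow at least three independent transformants of each strain together, using the same medium and starting density. Sample during growth and at your normal harvest time.

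4. Confirm that the complex forms by co-immunoprecipitation or size-exclusion chromatography of a gently prepared lysate. Blot all three enzymes to compare their abundance between strains.

5. Add an internal standard and extract the whole culture as you do now, so that both stored and released nerolidol are counted. Quantify against a calibration curve. Measure farnesol and squalene as well, since they show where FPP is being diverted.

6. Report nerolidol per liter and per gram of dry cells. Divide the assembly strain's mean titer by the control's, and give a confidence interval based on the independent cultures.

If the assembly reproducibly raises titer and growth remains acceptable, take it forward. Similar enzyme levels together with less side product would support your idea that proximity reduces the loss of intermediates.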